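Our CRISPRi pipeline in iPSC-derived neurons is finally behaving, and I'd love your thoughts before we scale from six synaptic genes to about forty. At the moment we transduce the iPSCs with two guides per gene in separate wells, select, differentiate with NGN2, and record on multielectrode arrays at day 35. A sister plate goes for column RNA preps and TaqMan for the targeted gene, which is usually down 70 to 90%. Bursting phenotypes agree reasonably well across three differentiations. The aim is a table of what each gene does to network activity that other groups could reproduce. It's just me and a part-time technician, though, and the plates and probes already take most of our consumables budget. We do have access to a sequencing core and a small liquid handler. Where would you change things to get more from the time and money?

I'd first replace the column preps and TaqMan with early-barcoded 3' RNA-seq, such as DRUG-seq or BRB-seq. Forty probes would only report on your targets, whereas sequencing also reveals altered maturation, cell identity, silencing of neighboring genes and loss of functional partners, all of which affect how you interpret bursting.

1. Pilot it on your six genes, using leftover RNA to compare against TaqMan. Get a quote for two to five million reads per sample, then move to direct lysates from 96-well sister plates. Use SYBR qPCR for weakly expressed targets and close partners, or throughout if the quote is too high.

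2. Keep two separate guides and three differentiations, since those make the table credible. Use your existing variance to choose well numbers. Four wells per guide means 960 wells, or twenty 48-well plates before controls. If that's too many, screen everything in two differentiations and reserve the third for hits and borderline calls.

3. Work in batches of about ten genes, reshuffled between rounds. Randomize positions, and put two nontargeting guides and one reliable positive control on every plate so you can compare batches.

4. Bank the selected iPSC pools, and freeze neurons around day 3 or 4 so that differentiation no longer dictates your recording schedule. Reserve single lots of supplements and any astrocytes.

5. Give the liquid handler lysis and library setup, plus feeding if it can run sterile. Keep MEA seeding manual unless it proves equally accurate.

6. Record at days 21, 28 and 35, always at the same interval after feeding. This uses no extra plates and helps separate delayed maturation from a lasting phenotype. Image the wells too, since cell loss can mimic reduced activity.

7. Add a column for each target's close partners. Chronic knockdown of one active-zone gene can lower others in fly neurons. That may not hold in yours, so check, for example, UNC13A, RIMS1 and CACNA1A when targeting RIMBP2. If a partner falls with both guides, report a combined perturbation, since either loss could alter bursting. For key hits, immunostain for the partner and test whether restoring it rescues bursting.

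Before starting, fix your exclusion rules and three or four primary metrics. Report effects and confidence intervals per guide, with differentiation as the replicate, and mark poor knockdowns as inconclusive. I'd spend any savings repeating the strongest hits in a second iPSC background.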